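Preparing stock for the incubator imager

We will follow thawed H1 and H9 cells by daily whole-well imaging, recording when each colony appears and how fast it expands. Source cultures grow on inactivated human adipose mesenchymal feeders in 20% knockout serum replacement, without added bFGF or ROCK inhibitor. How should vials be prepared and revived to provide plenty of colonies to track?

Growth on adipose feeders without added bFGF is the cue to depart from customary clump freezing.

1. Confirm karyotype and pluripotency markers now and after recovery, because colony counts cannot certify quality.
2. Make a single-cell suspension with Accutase, as the manufacturer directs. Scraped collagenase clumps leave fewer colonies to track after thawing.
3. Freeze one well per vial, so that runs start from comparable material.
4. Thaw onto mesenchymal feeders, where this advantage is established.
5. Since added bFGF suppresses colony formation by these cells, feed without it for all 12 days of imaging.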